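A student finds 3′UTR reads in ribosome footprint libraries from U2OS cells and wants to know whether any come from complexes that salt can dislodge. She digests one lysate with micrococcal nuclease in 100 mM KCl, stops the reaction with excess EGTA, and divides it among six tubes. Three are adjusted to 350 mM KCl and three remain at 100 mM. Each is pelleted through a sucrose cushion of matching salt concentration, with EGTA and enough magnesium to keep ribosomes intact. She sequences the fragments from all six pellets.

Analyze this as an ordinary salt wash. For each pellet, divide 3′UTR reads by all mRNA reads, and compare the two groups against the scatter among tubes. A consistently lower share at 350 mM indicates that some 3′UTR material is more easily dislodged than coding footprints. An unchanged share indicates similar salt resistance, although it does not demonstrate translation.

The interpretation is harder when salt differs while micrococcal nuclease is working. Footprints in 3′UTRs tolerate salt but are readily overdigested, so a digest at 350 mM can retain more of them than one at 100 mM, possibly because the enzyme slows. Laboratories have had mixed results on this point, and anyone varying the digestion buffer should check it by titrating the enzyme at each salt concentration.

Here, however, all six tubes came from one digest, and EGTA removed the calcium the enzyme needs before the salt changed. Digestion is therefore identical, and no separate titrations are needed. The student can make the comparison as planned and confirm it with an independent lysate.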